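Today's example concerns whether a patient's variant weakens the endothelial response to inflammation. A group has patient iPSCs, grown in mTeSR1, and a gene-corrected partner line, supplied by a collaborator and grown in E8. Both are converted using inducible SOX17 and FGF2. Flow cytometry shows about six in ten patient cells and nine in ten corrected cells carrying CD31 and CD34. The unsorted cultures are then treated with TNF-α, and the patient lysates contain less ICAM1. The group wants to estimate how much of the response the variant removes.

A quick calculation would blame the variant for a difference that might come from the stem cell medium. Each lysate averages endothelial cells with whatever failed to convert, and these cultures contain different mixtures. Growth in mTeSR1 before induction can leave purity some 30 points below that reached after adaptation to albumin-free E8. Here, medium and genotype change together, so you cannot separate them.

What should you do? Put both lines in E8 for several passages, starting with three, and then convert them side by side. Use at least 500 ng/mL doxycycline for five days, replate on day 2 and add 25–50 ng/mL FGF2 until a shared harvest day. Simply giving the patient cells more FGF2 is unlikely to even things out.

Recheck CD31/CD34 purity, then repeat the TNF-α challenge, measuring ICAM1 within CD31-positive cells against untreated controls. A deficit that persists across independent conversions is much better evidence about the variant.

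Remember that the medium effect has been shown in just one embryonic line. Carry along patient cells in mTeSR1 to see whether it holds here.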